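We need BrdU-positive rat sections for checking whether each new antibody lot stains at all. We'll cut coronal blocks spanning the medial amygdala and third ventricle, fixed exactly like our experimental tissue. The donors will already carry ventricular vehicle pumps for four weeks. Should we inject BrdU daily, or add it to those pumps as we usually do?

Fixation differences often spoil staining controls, but your processing is matched.

You would be labeling a wide block from one central source, and substances removed as they spread can leave the outskirts bare. Ventricular BrdU, like AraC, appears to miss the rat medial amygdala, probably for this reason, which misleads anyone estimating cell birth there.

Your amygdala may well be blank too. But your question is only whether an antibody detects BrdU, and labeled nuclei anywhere on the section answer it. The tissue around the third ventricle will supply those.

Use the pumps and spare the injections. Infuse 4.5 µg/µL BrdU at 0.11 µL/h for 28 days, bank the sections, and stain one with each new lot.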